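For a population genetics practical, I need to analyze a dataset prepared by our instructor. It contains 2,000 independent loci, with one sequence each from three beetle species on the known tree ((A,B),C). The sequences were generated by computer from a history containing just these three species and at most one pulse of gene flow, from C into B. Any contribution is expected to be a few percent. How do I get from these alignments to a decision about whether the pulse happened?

Start with how a locus arises. Traced backward in time, B's lineage reaches the pulse and either enters C, with probability φ, or stays in B, with probability 1−φ. Lineages sharing a population then coalesce at a rate set by its size parameter θ, and mutations on the resulting gene tree produce the alignment.

Each locus therefore has likelihood (1−φ)L₀ + φL₁, where L₀ and L₁ average over gene trees for the two routes. Independent loci multiply, and bpp samples the resulting posterior.

No gene flow means φ=0, which we approximate by φ<ε. By Bayes' theorem, the data multiply the probability of that small region by roughly the likelihood ratio of no gene flow to gene flow. Inverting gives the Bayes factor:

BF ≈ Prior(φ<ε)/Posterior(φ<ε).

This assumes an adequate model. With single sequences from a real clade, support for a few percent can change with the species included and the other gene flow modelled, so one must vary both and include an all-species run. Here, however, the sequences were generated from these three species alone. No relatives or other events are missing, and each sequence is a true haplotype. The ordinary analysis is appropriate.

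1. Fix the tree and add the event from C into B, checking that φ denotes the share from C.
2. Give φ a uniform prior, and set `thetamodel = linked-msci` to hold population size constant across the event.
3. Run two independent chains and confirm that they agree.
4. Find the fraction of samples with φ<0.01, and divide 0.01 by it. Repeat with 0.001.
5. Read BF>100 as support, BF≤0.01 as rejection and anything between as inconclusive.

Report φ, its interval and BF. A small pulse may be hard to detect, so an inconclusive result does not show that none occurred.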